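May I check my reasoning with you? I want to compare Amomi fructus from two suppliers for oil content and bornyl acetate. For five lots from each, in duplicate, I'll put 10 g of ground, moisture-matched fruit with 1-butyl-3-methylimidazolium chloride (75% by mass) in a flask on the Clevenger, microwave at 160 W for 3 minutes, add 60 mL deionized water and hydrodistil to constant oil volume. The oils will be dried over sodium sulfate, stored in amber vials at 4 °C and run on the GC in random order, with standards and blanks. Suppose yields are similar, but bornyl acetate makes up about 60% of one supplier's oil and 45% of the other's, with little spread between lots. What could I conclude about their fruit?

Let's ask whether the extraction could create a 15-point gap between fruits that were really alike. Our microwave step supplies at most about 29 kJ, enough to make a small charge hot, so we should consider both evaporation and chemistry.

Escaping light terpenes would enrich the remaining oil in bornyl acetate. But going from 45% to 60% that way means losing a quarter of the total oil, all from the other constituents and from only one supplier. Our flask is already on the Clevenger, so with the condenser running those vapors are collected. Similar yields also argue against such a loss.

Bornyl acetate could instead hydrolyze to borneol or eliminate to give camphene, which might barely change the yield. We would need about a quarter of the ester destroyed in one supplier's fruit while the other's was spared. Yet this is a fairly robust ester, the chloride salt is neither a strong acid nor a strong base, and the treatment lasts three minutes. Both sets have matched moisture and receive the same treatment, so any modest conversion should shift them in the same direction. We can look at borneol and camphene in the chromatograms we already have, although those also vary naturally.

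We can therefore conclude that the suppliers' fruit really differs in oil composition across the lots sampled. Both give about the same amount of recoverable oil, but the first gives roughly a third more bornyl acetate per gram of fruit, provided the percentages reflect calibrated amounts. Five consistent lots each, with randomized GC order, support that well. We should report 60% and 45% as values for this extraction method, since conventional distillation might give somewhat different absolute figures. The comparison doesn't tell us whether species, origin, maturity or storage caused the difference.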